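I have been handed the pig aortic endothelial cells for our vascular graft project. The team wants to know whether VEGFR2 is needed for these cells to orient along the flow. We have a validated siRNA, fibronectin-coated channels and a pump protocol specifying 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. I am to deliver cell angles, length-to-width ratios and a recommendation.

I need to settle the perfusion medium first, because a negative answer from this protocol would be hard to interpret. In HUVECs, low-serum EBM-2 allows normal alignment and elongation after VEGFR2 knockdown. M199 makes both depend on the receptor, even without growth supplements. That knowledge rests on little evidence, has no known mechanism and is not established for pig cells, so I must check it directly.

I will cross control and VEGFR2 siRNA with the two bases, holding serum at 2% and keeping shear and source animal matched. Cells will enter their flow medium four hours early. I will also silence Tie-2, which HUVECs need in both media, although it too needs validating here.

For each channel, I will fit ellipses to over 500 VE-cadherin outlines from at least five fields, recording major axis divided by minor axis and separate parallel and perpendicular fractions. The medium-by-knockdown interaction across replicate channels will tell me whether my recommendation must differ by medium.

A phosphorylation blot cannot replace this comparison, since shear activates HUVEC VEGFR2 even where alignment does not require it.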